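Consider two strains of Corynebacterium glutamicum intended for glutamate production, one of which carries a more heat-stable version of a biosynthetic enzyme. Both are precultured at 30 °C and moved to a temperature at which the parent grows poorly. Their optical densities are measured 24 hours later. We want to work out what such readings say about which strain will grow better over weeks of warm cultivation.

Each doubling halves a cell's share of material made at 30 °C, leaving roughly 1/2^n after n doublings. If that material supports early growth, which is plausible but unproven, unequal strains can initially look identical, perhaps for a day or two.

A batch allows only n = log2(final OD / starting OD) doublings, so further turnover requires dilution. Therefore, keep both strains hot and reset them to OD600 0.1 every 24 hours, transferring 0.1 × final volume / measured OD600. Run about seven passages, or more if plotted densities still drift, and compare 24-hour densities on the plateau.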